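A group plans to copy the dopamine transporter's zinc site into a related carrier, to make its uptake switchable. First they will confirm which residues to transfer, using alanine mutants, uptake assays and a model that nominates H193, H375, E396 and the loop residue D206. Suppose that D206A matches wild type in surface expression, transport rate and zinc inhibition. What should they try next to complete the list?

The usual fear with a mutant is misfolding, but normal expression and transport dispose of that. More significant is that a supposedly working part could be removed at no cost. It is natural then to swap in something more disruptive, but disruption shows only that the replacement can interfere. It leaves the job of the original unknown.

Lysine or cysteine at position 206 may well supply the hoped-for change. Cysteine can even reduce zinc potency while deepening high-affinity inhibition from about half to nearly complete. The cause is unknown, and the native aspartate probably lies outside the site. Counting such changes as confirmation could lead the group to transplant an irrelevant residue and overlook a real ligand. Reports from different laboratories conflict, so this risk needs testing in their own system.

They should take the silent alanine as grounds to reopen the list, and should not restore D206 on modest lysine or cysteine effects. Because some sites tolerate a missing ligand, the decision needs independent evidence. They should inspect zinc-bound structures, where cryo-EM favours D191, and measure each aspartate's distance to the metal. They should then compare well-expressed D191 and D206 mutants from submicromolar to millimolar zinc, with wild type and an H193 mutant as controls, and transfer the residue that both structure and function support.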